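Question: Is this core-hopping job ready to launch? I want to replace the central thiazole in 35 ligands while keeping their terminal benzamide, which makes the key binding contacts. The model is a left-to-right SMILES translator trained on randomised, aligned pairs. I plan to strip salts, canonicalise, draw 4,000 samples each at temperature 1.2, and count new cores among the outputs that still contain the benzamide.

Best answer: You have a part to keep and a part to change, but the order in which the model meets them is set by a routine that knows nothing of your aim. Generators taught on pairs with a common beginning appear to leave early material alone, probably because copying it was so often correct in training.

Wherever canonicalisation starts at the far end of your ligand, the thiazole comes before the benzamide. Those inputs may tend to keep the old core and alter your binding group. Your filter would discard much of the run, and good replacements would look scarcer than they are.

Lead with whatever should survive. For ordinary analogue work that means the shared core, but for you it means the benzamide. Replace canonicalisation with repeated RenumberAtoms shuffles, write with canonical=False, and use _smilesAtomOutputOrder to pick a string that opens with the benzamide atoms. Don't force any thiazole tokens as a decoder prefix. The gain for core hopping isn't established, so try five ligands both ways, looking for better benzamide retention and more distinct replacement cores before launching the rest.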